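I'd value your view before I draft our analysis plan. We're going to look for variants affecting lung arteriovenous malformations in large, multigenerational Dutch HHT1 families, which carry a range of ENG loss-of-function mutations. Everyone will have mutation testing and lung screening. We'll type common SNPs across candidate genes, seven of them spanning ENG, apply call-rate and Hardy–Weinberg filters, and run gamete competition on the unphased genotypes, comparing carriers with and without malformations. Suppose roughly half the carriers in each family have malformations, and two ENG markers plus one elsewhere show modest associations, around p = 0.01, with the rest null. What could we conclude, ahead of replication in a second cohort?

You'd have suggestive evidence that common variation at ENG, and at the other locus, modifies the risk of lung malformations, making all three markers reasonable candidates for replication.

My first thought is whether the ENG markers are just riding along with the disease mutation. They would be if you compared carriers with non-carriers. But both of your groups are carriers, and within a family they share the same mutant haplotype, so it can't distinguish those with malformations from those without. Could some families simply have more severe mutations? That would need malformation rates to differ between families, and yours are all around half. So the ENG signal points more naturally to the normal copy inherited from the other parent, which makes sense in a haploinsufficiency disorder, where that copy's output matters.

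As for strength, p = 0.01 is modest across a panel of SNPs, and the two ENG markers may tag one signal. Report the number tested, then specify these alleles and their directions of effect before analysing the second cohort.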